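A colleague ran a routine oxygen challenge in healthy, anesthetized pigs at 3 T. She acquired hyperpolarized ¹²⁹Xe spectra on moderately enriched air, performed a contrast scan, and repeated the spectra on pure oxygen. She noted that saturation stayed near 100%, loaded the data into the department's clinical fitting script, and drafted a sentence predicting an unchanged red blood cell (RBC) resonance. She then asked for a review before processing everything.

The usual reasoning takes the human relationship, in which RBC shift climbs with saturation, and concludes that saturated blood has nowhere further to go. For pigs, that gets the direction wrong and probably the plateau too. Their resonance descends as oxygenation improves, apparently by around 2 ppm from 40% to 100% oxygen, while the membrane resonance remains in place.

Her most important revision is to replace saturation with arterial oxygen pressure (PaO₂). Between about 180 and 390 mmHg, her prediction should read 208.8 − 0.01 × (PaO₂ − 180) ppm. Over that interval, the RBC line should broaden by some 10 Hz and gain about 20% relative to the membrane signal.

The existing spectra are worth refitting. The clinical script may forbid values as low as 207 ppm, so she should take initial values from her mean spectrum and loosen the bounds. The time-domain model needs a Lorentzian each for gas and RBC, plus a Voigt for membrane. She should present the distance between the dissolved peaks together with their gas-referenced shifts. Reference movement carries both along equally, whereas an RBC response closes the distance and leaves the membrane within about 0.1 ppm.

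A calibration will take new sessions. Each scan should directly follow a blood gas, drawn after about 20 minutes on the mixture, with inflation unchanged. Gadolinium belongs last, and the order should be randomized or end at baseline, because her design entangles oxygen with time and contrast. The expected figures are themselves weakly established, so these controls will also test them.

Adding intermediate mixtures will let her regress shift on PaO₂ and check the curved alternative, a − b × ln(PaO₂). Any model predicting PaO₂ should gain linewidth and a linewidth-by-shift term only if animals withheld from fitting are predicted better.

Regional comparisons must pair the same lobes, whose shifts and widths differ. She should claim neither validated oxygen maps nor applicability beyond healthy pigs.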